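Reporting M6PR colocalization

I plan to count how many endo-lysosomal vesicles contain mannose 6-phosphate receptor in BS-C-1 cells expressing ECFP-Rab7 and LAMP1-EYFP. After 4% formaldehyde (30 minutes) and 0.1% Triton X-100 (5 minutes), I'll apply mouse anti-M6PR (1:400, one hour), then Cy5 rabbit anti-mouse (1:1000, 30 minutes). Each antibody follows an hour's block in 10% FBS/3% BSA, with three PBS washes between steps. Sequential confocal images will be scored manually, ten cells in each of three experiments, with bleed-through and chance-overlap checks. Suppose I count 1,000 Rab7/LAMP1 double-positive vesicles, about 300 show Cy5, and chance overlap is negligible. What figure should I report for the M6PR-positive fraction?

The arithmetic gives 300 out of 1,000, so I want to know whether any step would add or remove Cy5 spots in large numbers. Formaldehyde crosslinks the receptor in place and can mask some epitopes, while Triton removes lipid as well as admitting antibody. However, five minutes at 0.1% after a thorough fixation is an ordinary treatment for this transmembrane protein, and it gives access to luminal epitopes. The vesicles are identified by their fluorescent proteins after the same treatment. I might miss very weakly labelled ones, but I see no reason for wholesale loss.

The block is not entirely inert, because fetal bovine serum contains a soluble form of the cation-independent receptor, which some antibodies recognise. It could compete for the primary or leave a little antigen behind. But the cells are already fixed, so they cannot concentrate it by endocytosis, and the PBS washes remove free serum before the antibody arrives. I would expect little effect, and normal perinuclear M6PR staining in the same images would show that the primary is working.

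Then there is the Cy5 secondary, which could stick on its own, something the bleed-through and chance-overlap checks would not detect. To turn a true 20% into 30%, it would have to make about 100 receptor-free vesicles look distinctly positive. At 1:1000 for 30 minutes, after blocking and with washing, that seems unlikely. These monkey kidney cells have no mouse immunoglobulin to attract it, and residual sticking usually gives a faint haze. A coverslip without primary would confirm this cheaply, but I have no grounds for subtracting anything. Cellular autofluorescence is also low in the far red.

I would report that about 30% of Rab7/LAMP1 double-positive vesicles contain detectable M6PR (about 300 of 1,000, from 30 cells), with the variation across the three experiments. I would state that denominator explicitly, since single-marker vesicles are not included.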